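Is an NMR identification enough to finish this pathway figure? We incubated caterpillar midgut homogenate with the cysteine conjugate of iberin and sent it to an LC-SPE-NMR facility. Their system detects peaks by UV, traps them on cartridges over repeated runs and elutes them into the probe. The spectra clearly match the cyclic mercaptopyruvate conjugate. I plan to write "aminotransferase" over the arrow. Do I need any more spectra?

Your spectra identify what survived trapping. A 4-amino analogue, which still carries the cysteine nitrogen, can become your compound spontaneously during such handling, so that arrow remains unproven. This is known only from sulforaphane in one beetle, but you can test it. Inject a fresh, unpurified incubation extract into an LC-MS and seek an earlier reversed-phase peak 0.984 Da below your product. Repeat with [¹³C₃,¹⁵N]cysteine conjugate. A four-dalton shift in that peak, against three for your product, shows nitrogen retention and favors amino group oxidation, although transamination could run alongside it.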